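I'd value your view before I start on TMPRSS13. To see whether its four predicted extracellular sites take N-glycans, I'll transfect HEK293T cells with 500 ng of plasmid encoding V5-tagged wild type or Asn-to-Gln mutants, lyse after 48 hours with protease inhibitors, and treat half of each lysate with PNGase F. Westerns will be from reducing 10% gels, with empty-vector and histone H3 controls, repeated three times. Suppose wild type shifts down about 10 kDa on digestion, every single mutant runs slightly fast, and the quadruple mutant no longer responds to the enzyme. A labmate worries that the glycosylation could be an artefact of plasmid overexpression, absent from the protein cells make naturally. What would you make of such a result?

N-glycans are added by oligosaccharyltransferase to Asn-X-Ser/Thr sequences as a protein enters the ER lumen, and PNGase F removes them. Each contributes roughly 2–3 kDa on a gel, so a 10 kDa shift fits four nicely. Each single mutant running fast says that each site is used, and the unresponsive quadruple mutant says there are no detectable others.

Could overexpression have created this? The natural protein would have to avoid the enzyme somehow, yet it has the same sequence and membrane orientation, so its extracellular domain passes through the same machinery. And which way would excess protein push? If anything, it would overload that machinery and leave sites empty. The detailed trimming of the sugars can vary with cell type and expression level, but you're asking whether they are attached at all.

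So I wouldn't let your labmate's worry hold you up. I'd conclude that TMPRSS13 is N-glycosylated at all four predicted sites in HEK293T cells, and I'd expect the naturally made protein to be glycosylated too.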